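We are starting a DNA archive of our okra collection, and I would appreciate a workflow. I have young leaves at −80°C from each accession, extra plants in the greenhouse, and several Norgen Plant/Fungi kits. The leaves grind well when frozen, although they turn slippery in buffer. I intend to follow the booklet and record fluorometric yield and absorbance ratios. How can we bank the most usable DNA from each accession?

Settle the lysis temperature before touching the collection. The booklet's 65°C step can reduce what this CTAB kit recovers from young eudicot crop leaves. Heat may dissolve mucilage that obstructs DNA binding, which makes slippery okra a good candidate for room-temperature lysis. Responsive crops give roughly one and a half to three times as much DNA unheated, but neither the mechanism nor a benefit in okra is established.

1. Collect young leaves from about ten greenhouse plants and grind each sample to a fine frozen powder. Do not stop at five, because five pairs cannot reach two-sided significance at 0.05 in the test below.
2. Weigh two equal portions of each powder, at most 100 mg apiece.
3. Give every portion 500 µL Lysis Buffer L, 1 µL RNase A and 20 seconds of vortexing.
4. Incubate one partner at about 25°C and the other at 65°C, both for ten minutes with two or three inversions. Avoid chilly surfaces, where CTAB may come out of solution.
5. Add 100 µL Binding Buffer I, mix, and ice for five minutes. Clear through the filter column at 20,000 × g for two minutes, then complete the kit procedure with matching elution volumes.
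6. Measure yields by fluorometry. Take ln(unheated yield/heated yield) for each plant, average these values, and exponentiate to get the fold change. Apply a Wilcoxon signed-rank test to the log ratios.
7. Look for A260/A230 around 2.0–2.2 and a large, unsmeared band on a gel.

If the unheated portions give more DNA of good quality, process the archive that way. If heat depresses both yield and A260/A230, suspect co-extracted contaminants. If heat wins, keep it. Repeat the check for any other species you archive, since the effect can vanish or reverse.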